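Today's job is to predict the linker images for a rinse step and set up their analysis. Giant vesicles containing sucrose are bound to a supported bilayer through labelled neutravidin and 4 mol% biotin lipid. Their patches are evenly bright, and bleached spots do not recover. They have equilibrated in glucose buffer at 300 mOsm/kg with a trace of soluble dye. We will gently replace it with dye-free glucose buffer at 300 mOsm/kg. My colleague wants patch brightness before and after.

Can I take the bleaching result as a guide to what these bonds will do? That reading fails when a hyperosmotic shock draws water out of a vesicle and into blisters within the contact. The blisters stretch bonds and can shove them aside even when diffusion is undetectable, leaving dark holes. It takes a pressure jump above roughly c√(k·kBT), for bond density c, stiffness k and thermal energy kBT.

Here, both buffers are at 300 mOsm/kg, their main solute is the same, and the vesicles have already equilibrated. There is no osmotic jump to open blisters, so the ordinary reading holds. I expect the linkers to stay put and the patches to keep their size and even brightness.

I will outline each patch, subtract the local background and compare mean intensity before and after with identical microscope settings. An unrinsed chamber will provide the correction for imaging bleach. I will also check focus and stage drift, as for any solution exchange, and then report one brightness ratio per vesicle.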